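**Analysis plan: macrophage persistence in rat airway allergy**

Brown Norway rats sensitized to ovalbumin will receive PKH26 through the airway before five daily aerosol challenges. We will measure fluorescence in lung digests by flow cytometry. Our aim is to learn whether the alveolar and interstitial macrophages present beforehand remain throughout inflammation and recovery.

Specificity will be assessed while challenges are under way. In BALB/c mice exposed to house dust mite, cells gated as CD11b-positive lung dendritic cells become transiently PKH26-positive, even though monocytes and granulocytes stay essentially negative. Rats given ovalbumin may differ, but that pattern is a reason to look beyond baseline and recovery samples.

After the second and fifth challenges, we will harvest labeled ovalbumin rats, labeled saline rats and unlabeled ovalbumin rats. Four per group will provide an initial screen, which could overlook faint labeling. A single negative day will not establish specificity.

Dendritic cells, monocytes, granulocytes and both macrophage compartments will be defined with markers suitable for rats, blind to PKH26. Unlabeled animals will determine each cutoff. Any dendritic cell signal will prompt stricter macrophage exclusion from that gate and a repeat of the persistence analysis.

A prechallenge harvest will establish starting labeling, since the mouse figure of roughly four fifths in both compartments may not transfer. We will exclude dendritic cells and report each compartment's labeled number and proportion against its own starting value.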